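Anyone isolating epithelial cells from early rhesus placenta would assume that the first trypsin digests are the ones to keep. I have been reading that later rounds can be far richer and purer, perhaps because surface material comes away first. What strikes me is that a wrong guess about location never gets corrected if the rejected material goes untested.

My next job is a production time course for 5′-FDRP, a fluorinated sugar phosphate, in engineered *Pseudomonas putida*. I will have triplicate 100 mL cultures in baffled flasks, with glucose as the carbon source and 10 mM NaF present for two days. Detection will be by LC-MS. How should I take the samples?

My reflex is to keep cells alone, which is another guess about location and would hide anything lying elsewhere. Spent medium would be my late digests, and losing it could flatten a rising production curve.

Here the medium does hold most of the 5′-FDRP, charge notwithstanding. Fluoride damages membranes without spoiling the growth curve, so leakage is plausible, though export is possible too. Unlike the cell isolator, I want a total, so I shall keep even the poor fractions. I'll collect supernatant, wash and pellet before fluoride and at 2, 24 and 48 hours. I'll use submicromolar standards for the supernatant, check pellet recovery with a spike, and plot the summed amounts.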